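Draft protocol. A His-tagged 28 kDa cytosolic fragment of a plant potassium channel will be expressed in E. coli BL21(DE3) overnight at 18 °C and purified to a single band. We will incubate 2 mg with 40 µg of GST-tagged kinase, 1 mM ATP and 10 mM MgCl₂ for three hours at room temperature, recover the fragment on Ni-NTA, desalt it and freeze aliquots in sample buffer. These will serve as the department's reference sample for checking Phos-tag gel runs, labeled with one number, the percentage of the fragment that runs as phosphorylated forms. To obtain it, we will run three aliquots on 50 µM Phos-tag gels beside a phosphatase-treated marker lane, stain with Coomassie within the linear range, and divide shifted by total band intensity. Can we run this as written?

The number on the tube is the percentage that runs as phosphorylated forms, so we should judge the protocol against that claim. Incomplete phosphorylation would not spoil it, because we measure whatever fraction we get, and a mixture is useful for checking separation. Several shifted bands are fine too, since we add them together. A phosphorylated form that failed to shift would matter if we were claiming chemical occupancy, but our label describes migration.

Everything then depends on the shifted bands being phosphorylated fragment. If they were aggregates or contaminants, we could get three beautifully consistent and wrong values. The direct test is whether they disappear with phosphatase, and we already have that lane, as well as starting material that runs as a single band. Could carried-over kinase still contribute? It is only 2% of the fragment's mass before Ni-NTA removes most of it, so it has little scope to move the result.

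Next we should ask whether intensity represents amount. Phosphorylated forms can transfer unevenly or bind antibodies differently on a blot, but we are staining the gel itself. A few phosphates should have little effect on Coomassie binding to a 28 kDa protein, and we are staying within the linear range.

Finally, could the sample distort the run or change in storage? ATP, salts and stray metal ions can disturb Phos-tag gels, but we recover and desalt the fragment first. Removing the kinase and ATP, then freezing in denaturing buffer, leaves little opportunity for further reaction. Other gel recipes may resolve the forms differently, but our value is tied to a defined 50 µM gel, and revealing poor resolution is part of the sample's job.

None of these concerns calls for another experiment. We can run it as written, with high confidence that the number will mean what the label says.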